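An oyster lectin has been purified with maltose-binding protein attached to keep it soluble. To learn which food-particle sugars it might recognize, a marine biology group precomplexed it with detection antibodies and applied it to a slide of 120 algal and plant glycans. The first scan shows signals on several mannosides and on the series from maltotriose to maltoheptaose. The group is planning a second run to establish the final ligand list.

Repeat the screen with 10 mM maltotriose during a 15-minute preincubation and binding, and 1 mM in each wash.

The choice follows from what the scanner sees. A complex fluoresces whether the lectin or its MBP tag anchors it, and MBP binds maltodextrins. A soluble competitor at concentration C leaves only 1/(1 + C/Kd) of the tag sites in solution empty, where Kd belongs to the competitor. Single-site affinity for a spot therefore weakens by 1 + C/Kd.

For 10 mM maltose, with Kd near 1 µM, that factor is about 10,000. Yet spots can remain bright, because they present tighter ligands at high density and clustered tags probably attach together. Maltotriose, with Kd near 0.16 µM, raises the factor to roughly 60,000.

This calculation cannot guarantee blank spots, and practical support is qualitative, particularly for the washes. Check that matched MBP alone loses its maltodextrin signals with competitor, using an antibody that recognizes liganded MBP. Retain consistently replicated hits missing from that blocked control. Since maltotriose could also occupy the lectin, test starch recognition separately without MBP.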